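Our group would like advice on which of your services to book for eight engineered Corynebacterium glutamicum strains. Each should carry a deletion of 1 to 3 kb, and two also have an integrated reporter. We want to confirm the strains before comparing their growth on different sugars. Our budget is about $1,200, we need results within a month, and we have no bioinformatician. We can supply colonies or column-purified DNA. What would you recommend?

I'd book long-read bacterial whole-genome sequencing (Oxford Nanopore), with assembly and annotation, for all eight strains plus your parental strain. Long reads span the deletions and reporters, and reveal leftover vector, extra copies or rearrangements that could distort your growth comparison. The parent lets you separate new changes from those already in your stock.

Typical market prices are roughly $100 to $150 per genome, with results in one to two weeks. Nine would be close to your budget, so confirm the total and turnaround in a quote.

1. Request at least 50-fold coverage of the roughly 3.3 Mb genome.
2. Ask for a comparison with the parent and a report confirming each edit and listing other changes. This may cost extra, but matters without a bioinformatician. Supply the background strain name and maps of the intended edits.
3. Restreak each strain, then make the sequencing sample and freezer stock from the same single colony, so that you test what was sequenced.
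4. Send your column-purified DNA to save extraction fees. About 1 µg at 50 ng/µl, measured by Qubit, is usually ample, but check the submission requirements. Pretreat the cells with lysozyme (20 mg/ml for an hour at 37 °C), as their walls are tough, and avoid vortexing the DNA. If it looks sheared on a gel, send cells for extraction instead.

Short-read sequencing with variant calling is a good alternative if it is cheaper or stray point mutations are your main concern. It confirms deletions well, but is less conclusive about reporter structure.

If neither fits the budget, PCR across each edit with primers outside the homology arms and book amplicon sequencing. That should cost a few hundred dollars, although it checks only those sites. It is worth running these PCRs before submitting anyway, since sacB counterselection, if you used it, often returns wild-type colonies.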